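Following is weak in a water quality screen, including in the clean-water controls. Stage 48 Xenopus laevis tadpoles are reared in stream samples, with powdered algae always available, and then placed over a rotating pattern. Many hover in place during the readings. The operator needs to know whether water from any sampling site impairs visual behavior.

Withhold food from every group for about 24 hours before the reading. Move the tadpoles into fresh portions of their assigned water, free of algae and other suspended food, and add none until testing ends. Constant feeding supports growth, but full tadpoles often swim too little to show a direction. Calling them failures makes harmless water look damaging, while omitting them weakens the screen.

Read each dish after 15 minutes of rotation and again after 15 minutes of reversal, average the fractions following, and then restore food. Record the number motionless as well, because overall following equals the scorable share times the share of those animals going with the pattern. If one site's animals remain still while fasted controls swim, the water may be affecting movement or health, and the score alone cannot establish a visual defect.

The fast length is a working rule from experience with cool-reared animals. Pilot it at your temperature, checking activity and health, and do not assume that it suits other species in the screen or a learning assay.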